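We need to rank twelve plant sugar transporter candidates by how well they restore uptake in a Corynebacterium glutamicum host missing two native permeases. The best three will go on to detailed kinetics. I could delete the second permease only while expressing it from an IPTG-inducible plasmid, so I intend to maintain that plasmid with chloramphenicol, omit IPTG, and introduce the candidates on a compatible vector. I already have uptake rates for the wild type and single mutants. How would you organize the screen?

Settle the host first. Leaky permease expression could raise background enough to obscure differences between candidates, and the extra plasmid and drug could disturb the ranking. Trouble recovering a deletion does not prove that it is lethal.

Bank the strain and try curing several cultures in rich medium without chloramphenicol or IPTG, transferring 1:1,000 daily beside a plasmid-bearing control. Screen colonies each day and save the earliest drug-sensitive ones. Verify the deletions and plasmid loss by PCR, including an internal permease amplicon.

Sequence the parent and the host before and after curing, since an unnoticed mutation might open another uptake route. Express an intact copy of any affected gene in the cured host, where reduced growth would suggest suppression. Also disrupt it in the parent and measure uptake.

Establish baseline growth and uptake against plasmid-free wild type and single mutants without additives. Then introduce the candidates and rank their uptake above a matched empty-vector control.

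Evidence for curing such strains is sparse. If yours alone retains the plasmid, becomes very sick, or requires suppressors, use a depleted host and quantify its remaining permease.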